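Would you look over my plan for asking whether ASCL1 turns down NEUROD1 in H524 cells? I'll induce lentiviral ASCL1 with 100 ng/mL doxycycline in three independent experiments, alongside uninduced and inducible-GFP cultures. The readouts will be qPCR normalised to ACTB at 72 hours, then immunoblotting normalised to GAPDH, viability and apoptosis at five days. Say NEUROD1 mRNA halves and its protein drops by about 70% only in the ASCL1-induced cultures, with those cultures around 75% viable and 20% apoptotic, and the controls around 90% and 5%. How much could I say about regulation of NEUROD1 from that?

My first question is whether dying cells could account for the loss. Viability falls from 90% to 75%, and apoptosis rises by 15 points, probably in largely the same cells. If those cells lost all their NEUROD1 but kept their GAPDH, the ratio would fall by roughly 17%. Even treating dead and apoptotic cells as separate groups gives only about 35%. A 70% fall therefore needs substantial loss in living cells, and leaky dead cells also lose GAPDH, which shrinks the artefact further.

I also wonder whether the timing could mislead. The mRNA has already halved two days before the viability reading, when death is probably lower, and dying cells contribute little intact RNA. NEUROD1 protein should turn over within hours, so a 70% fall by day five fits sustained lower expression. The GFP cultures cover doxycycline exposure and the general burden of induction.

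I would conclude that ASCL1 induction downregulates NEUROD1 mRNA and protein in H524 cells, alongside a modest rise in apoptosis that is too small to explain it. I would leave open whether the repression is direct, since three days allows intermediate regulators or a shift in cell state. That further claim would need an early nascent-transcript time course and evidence of ASCL1 binding.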